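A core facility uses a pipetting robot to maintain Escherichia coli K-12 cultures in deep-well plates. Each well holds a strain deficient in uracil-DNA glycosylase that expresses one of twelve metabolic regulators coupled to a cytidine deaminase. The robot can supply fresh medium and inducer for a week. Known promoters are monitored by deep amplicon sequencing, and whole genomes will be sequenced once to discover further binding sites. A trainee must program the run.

**Question 1. Will the last day's plate give the strongest signal?**

It may well give a weaker one than the first day's. The accumulation curve 1 − exp(−kt) assumes that edited and unedited cells multiply equally. Yet bulk editing can reach its maximum near 24 hours and then recede across targets while induction continues. Selection against mutated cells is the likely, unconfirmed reason. Each well is a competing population, whichever instrument feeds or reads it.

**Question 2. How could a harmless, permanent edit become rarer?**

Its carriers may have costly edits elsewhere. Ignoring new editing, their odds change by 2^(−sg), where s is the fractional growth deficit and g is the number of generations. Suppose 40% of cells carry the edit and grow 15% more slowly. Ten generations take the odds from 0.67 to 0.24, leaving about 19% edited. That requires only four or five fivefold transfers, and no fault in the construct.

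**Question 3. What should the trainee do, from setup to target list?**

She should check that each construct has a highly active deaminase on a short linker, at the end opposite the DNA-binding domain. The robot should induce three independent cultures per regulator at an OD600 near 1.0, then dilute them fivefold with fresh inducer every 12 hours, setting cells aside for freezing each time.

Above all, she should measure the best harvest for each fusion. That means sequencing amplicons from strong and weak known targets between 12 and 72 hours and tracking each promoter's most edited base. Where no targets are known, 24 hours is a provisional choice.

Peak samples then go for genome sequencing at about 100-fold depth. She keeps variants shared by all replicates, subtracts parent, empty-vector and deaminase-only variants, and flags sites common to unrelated regulators. Finally, she seeks motifs within 100 bases either side of promoter edits and confirms binding directly. Frequent editing does not establish tight binding, and absent editing does not rule binding out.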